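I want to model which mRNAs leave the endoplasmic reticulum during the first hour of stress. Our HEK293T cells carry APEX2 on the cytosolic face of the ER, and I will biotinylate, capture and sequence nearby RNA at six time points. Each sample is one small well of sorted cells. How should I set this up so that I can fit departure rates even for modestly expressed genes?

The usual recipe, 0.5 mM biotin-phenol, was developed for proteins and recovers little RNA, so small samples give noisy rates. Use 5 mM biotin-aniline for 30 minutes at 37°C, then 1 mM peroxide for 10 seconds, and quench immediately. Expect more RNA without evident loss of specificity or much toxicity from the probe itself. Avoid 5 mM biotin-phenol, whose off-target capture could mask departures. Evidence is limited, so first compare 0.5 and 5 mM biotin-aniline by RT-qPCR. Keep 5 mM if recovery rises and the ratio of ER to nuclear transcript recovery holds.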